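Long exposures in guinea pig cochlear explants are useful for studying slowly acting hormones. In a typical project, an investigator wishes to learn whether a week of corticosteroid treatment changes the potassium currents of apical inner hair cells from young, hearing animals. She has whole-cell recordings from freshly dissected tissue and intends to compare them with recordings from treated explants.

That comparison confounds the hormone with the medium. Millimolar calcium suppresses the resting transducer current that sustains the mature cell. In post-hearing gerbil explants, cells are recordable for eight days or more, but ordinary medium leaves them without fast BK current by about day 5. The immature inward rectifier I_K1 also reappears, approaching 100 pA by day 8.

Culture the tissue at 37 °C on collagen-coated coverslips in DMEM/F12 with 10 mM HEPES, 2% serum and ampicillin. Most importantly, reduce free calcium to about 40 µM using roughly 2.2 mM HEDTA, and verify the level. This resembles endolymph, reopens transducer channels and preserves more BK current. Depolarising with 40 mM potassium is less effective.

Include vehicle-treated explants of equal culture age. Their difference from fresh tissue shows the effect of culture, and their difference from treated explants shows the effect of the hormone. Measure BK 0.7–1 ms into a step from −84 to −25 mV.

The supporting evidence is limited and comes from gerbils, so first confirm survival and timing in guinea pig tissue.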